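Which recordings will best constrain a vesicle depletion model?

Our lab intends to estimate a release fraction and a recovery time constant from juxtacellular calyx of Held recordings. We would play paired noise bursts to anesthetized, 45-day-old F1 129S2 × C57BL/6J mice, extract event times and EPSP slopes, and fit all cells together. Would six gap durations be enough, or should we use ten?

Six will do, doubling from 40 to 1280 ms, but change the mice. Those hybrids fire near 60 Hz spontaneously and show so little sound-evoked depression that extra gaps would only sample a nearly flat curve.

Use young C57BL/6J animals. About half their cells fire below 20 Hz in silence, and these lose roughly 40% of their strength, giving you a recovery to fit. Quiet cells might be a distinct kind of synapse, so fit the groups below and above 20 Hz separately and label each parameter set with its firing range.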